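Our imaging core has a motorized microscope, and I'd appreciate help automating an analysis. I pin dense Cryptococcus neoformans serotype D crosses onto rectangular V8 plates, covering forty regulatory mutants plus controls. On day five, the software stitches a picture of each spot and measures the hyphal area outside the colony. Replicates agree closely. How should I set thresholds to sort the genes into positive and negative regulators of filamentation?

Your software sees only growth outside the colony on day five. A mutant missing a repressor can filament by about 8 hours and later have less fringe than wild type, so no threshold on that area can guarantee the right sign. Have the microscope record onset among scattered cells instead.

1. Prepare slides with a thin coat of V8 agar.
2. Combine partners in equal numbers, using the same total for every cross. Try several dilutions and keep one at which interior cells are apart and wild type still filaments.
3. Load one end of each slide and tilt it. Include wild type in every batch, and keep pinned spots for comparison. Spread each parent by itself too, because derepressed cells of either mating type may filament alone.
4. Hold the slides at 26°C in a humid chamber with uniform lighting.
5. Acquire interior fields at 100–200× at about 8–9, 18 and 44 hours. This step matters most. Shift the first pass until wild type shows few or no filaments. These times assume illumination, so recalibrate for darkness.
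6. Divide filament counts by microcolony counts in fields of comparable density. Store edge measurements separately, since even slide edges can lose an early lead.
7. Call a gene negative when its mutant starts earlier with more interior filaments, and positive when it starts later with fewer. Leave it unassigned if a small late area is the only evidence. Your existing spots still serve for identifying complete sterility.
8. Confirm calls by looking for the opposite effect with overexpression and by measuring pheromone transcripts at 0, 3, 6, 9, 12 and 24 hours. The last sample alone can mislead. Neither complementation nor basidium timing establishes direction.

Support for the reversal is largely qualitative and concerns one regulator, and results elsewhere are mixed. Compare both readouts on a handful of your mutants to see whether it holds before converting the whole screen.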